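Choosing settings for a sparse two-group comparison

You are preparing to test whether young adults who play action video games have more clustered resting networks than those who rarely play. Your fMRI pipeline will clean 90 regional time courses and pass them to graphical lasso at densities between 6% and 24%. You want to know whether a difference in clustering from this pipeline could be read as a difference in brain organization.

Likely trouble: Your whole range falls within the band, about 5–25%, where graphical lasso metrics are tied to head motion in young-adult, 90-region data. This happens after 24-term motion correction, so groups that move differently can seem to be wired differently.

Diagnosis: Across participants, correlate clustering with mean framewise displacement at each working density. Values close to zero with tight confidence intervals mean that no fix is needed for this purpose.

What fails: Supplying the global signal as another input series leaves the motion correlations where they were.

Fix: Take the global signal out before estimation, which weakens them. Calculate the mean over regions or brain voxels at each time point, regress each regional time course on it, and keep the residuals. Refit, retune each person's penalty to the same densities, and repeat the diagnosis.

Write-up: A drop in motion dependence is not proof that the graph is closer to the real network. Use the regressed fit where the dependence falls, show the original gaming comparison alongside it, and state how much dependence remains and whether the group difference holds.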